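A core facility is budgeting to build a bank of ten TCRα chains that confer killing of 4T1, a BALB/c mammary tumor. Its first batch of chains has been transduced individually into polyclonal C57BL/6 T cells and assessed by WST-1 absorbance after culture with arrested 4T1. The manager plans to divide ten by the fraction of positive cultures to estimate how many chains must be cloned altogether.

**1. Does this fraction give the right budget?**

It may substantially overstate the cloning needed. The bank requires killers, and T cells can kill tumor cells that fail to make them proliferate measurably. Weak costimulation is one possible reason. If about half of the killers go unnoticed, the facility will clone twice as many chains as necessary while discarding useful ones.

**2. How should the yield be measured?**

Screen the entire batch on two stimulators in parallel. Expose BALB/c splenocytes, which match the tumor's MHC, and control C57BL/6 splenocytes to 25 µg/mL mitomycin C for 45 minutes at 37°C. After three washes, seed 300,000 with 100,000 responders in round-bottom wells. Expose 4T1 and a C57BL/6 tumor such as E0771 to 50 µg/mL for 60 minutes, wash, and seed 50,000 with 100,000 responders in flat-bottom wells. Add responder-only wells. Read triplicate 200 µL cultures at 72 hours, then repeat the experiment independently.

Apply ANOVA with Tukey's correction to each assay. Passing requires an allogeneic response significantly greater than the chain's own backgrounds and the corresponding untransduced and vector-only responses. **Advance a chain if it passes either assay**, because each can catch killers the other misses.

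Next, culture candidates for 24 hours at 2:1 with untreated fluorescent tumor cells. Stain with propidium iodide and calculate the dead share of all fluorescent targets. Bank chains that kill 4T1 significantly above control T cells and spare E0771. Estimate the total cloning requirement as 10 × chains screened ÷ confirmed killers.

**3. What should be checked before committing the money?**

The twofold difference is only weakly established and may be smaller for costimulatory tumors. Counting confirmed killers found only with splenocytes shows the local loss. Unconfirmed hits must not count, since they may recognize antigens absent from 4T1. Conversely, splenocytes lack tumor-specific antigens unless supplied with them, so some double negatives should undergo killing tests, or all if the batch is small.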